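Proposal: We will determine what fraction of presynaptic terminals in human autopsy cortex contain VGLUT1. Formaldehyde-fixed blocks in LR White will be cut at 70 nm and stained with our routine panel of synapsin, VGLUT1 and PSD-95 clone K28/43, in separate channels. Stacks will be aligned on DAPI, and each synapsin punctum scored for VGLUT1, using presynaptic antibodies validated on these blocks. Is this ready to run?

Review: One protein here is seen through a single binding site, in tissue with a postmortem history. If such a site is obstructed, its owner looks scarce, as when a cell's own sugars hide the receptor Siglec-1 from one antibody. Indeed, K28/43 gives almost no specific labeling in autopsy cortex prepared this way, possibly because its site is masked or altered, although sibling clones such as K28/77 work.

To bias the result, however, that channel would have to enter the calculation. Here synapsin supplies the denominator, VGLUT1 overlap supplies the numerator, and DAPI provides the alignment. Even a blank PSD-95 channel would leave the fraction unchanged. Run the panel and score the terminals as proposed.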